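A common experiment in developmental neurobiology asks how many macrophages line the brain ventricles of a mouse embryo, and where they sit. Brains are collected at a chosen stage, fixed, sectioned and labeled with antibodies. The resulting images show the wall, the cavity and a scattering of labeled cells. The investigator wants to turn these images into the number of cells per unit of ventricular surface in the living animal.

Let D be the living density in a patch, and let r be the fraction of its cells still in place at imaging. Then

observed density = rD + g,

where g is the density of cells deposited from elsewhere.

For cells enclosed by tissue, r is near one and g is near zero. Most ventricular macrophages, however, merely adhere to an open surface. In slide-mounted cryosections they come loose and collect on the glass, lowering r and making attached cells look like floaters. In bare floating slices, some patches stay populated while others are nearly stripped. Because r varies unpredictably, no single multiplier recovers D. Neither intact heads nor gentle washing can be assumed to help.

We must therefore keep r near one physically, by giving the cells a support that antibodies can cross. Agarose serves, but gel around a closed brain never reaches the lumen. It follows that the decisive embedding comes after cutting and before staining.

1. Fix the brain and embed it in agarose with the ventricles closed.
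2. Make vibratome slices about 500 µm thick.
3. With minimal rinsing or transfer, gently drop agarose onto each slice to embed it again.
4. Add a coverslip, allow the gel to set, and lift the coverslip off.
5. Stain through the gel for CD206 and the surface marker ZO-1, adding Iba1 if there is no reporter.
6. Take confocal stacks clear of the cut faces, at depths where plotted signal is even.
7. Divide attached cells by surface area. Tally unattached cells separately, and express cells inside the wall per volume.

Pilot the conditions, starting with 4% paraformaldehyde, 2–3% low-melting agarose near 37°C and antibody incubations of one to three days.

Density should then approach the living value, although the supporting evidence is limited. Inspect for bare patches, clumps and cells on the glass, and test retention by imaging reporter slices before and after staining.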